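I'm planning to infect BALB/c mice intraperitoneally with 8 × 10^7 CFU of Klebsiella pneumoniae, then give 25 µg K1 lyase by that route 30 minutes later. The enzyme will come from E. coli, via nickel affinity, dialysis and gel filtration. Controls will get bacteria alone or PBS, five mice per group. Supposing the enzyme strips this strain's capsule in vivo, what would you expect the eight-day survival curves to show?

Let's start with what survival measures, which is whether the mouse controls the infection before sepsis overwhelms it. The lyase doesn't kill bacteria directly. It removes their protection against complement and phagocytes, and we are delivering it to the same compartment only 30 minutes after them. If it did nothing useful, we would expect the two infected curves to fall together.

Could something else in the preparation separate them? Protein from E. coli can carry endotoxin through nickel affinity and gel filtration, and innate stimulation can protect mice. But that works best when given hours to a day before challenge. Our inoculum also brings very roughly a microgram of its own lipopolysaccharide, while a reasonably clean preparation would add nanograms to tens of nanograms. A small extra stimulus arriving afterwards is unlikely to rescue an otherwise lethal infection, and antibodies to the foreign protein would come too late. An endotoxin measurement and a catalytically inactive enzyme would tighten the attribution, but I wouldn't expect them to overturn it.

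Could the large challenge hide a real benefit? Stripped bacteria still carry endotoxin, and any that escape the enzyme can rebuild their capsule. However, their starting endotoxin load is well below the hundreds of micrograms of purified material typically needed to kill a mouse, so the outcome should depend mainly on further growth. Capsule loss greatly reduces that growth in the host, although at this dose we might still lose an animal or two.

So we should expect the bacteria-only curve to drop steeply, with most or all mice reaching humane endpoints within roughly one to two days, while the PBS curve stays at 100%. The lyase curve should lie clearly above the untreated one, probably with most mice alive on day eight and any losses concentrated in the first few days. Capsule removal would be the most reasonable explanation for that gap.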